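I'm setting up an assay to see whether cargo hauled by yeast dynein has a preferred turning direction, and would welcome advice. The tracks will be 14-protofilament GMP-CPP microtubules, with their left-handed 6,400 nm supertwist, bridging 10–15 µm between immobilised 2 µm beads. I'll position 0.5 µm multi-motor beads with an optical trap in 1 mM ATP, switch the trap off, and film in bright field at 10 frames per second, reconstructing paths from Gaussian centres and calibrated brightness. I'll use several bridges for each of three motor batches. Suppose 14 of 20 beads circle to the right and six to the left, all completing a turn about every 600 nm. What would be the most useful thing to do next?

Record more independent beads, fixing a total of roughly 80 to 100 in advance and spreading them across bridges and batches. A 14:6 split or worse arises about 12% of the time with no preference, whereas that larger sample would reliably detect a true 70:30 bias.

The spiralling itself is believable. The supertwist is about ten times too gradual to give a 600 nm pitch and has only one handedness. The bridges leave room for the bead to pass underneath, the trap is off, and bead size widens the helix without reversing it. Modest brightness errors would likewise distort its shape without changing its direction, so sample size is what limits you.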